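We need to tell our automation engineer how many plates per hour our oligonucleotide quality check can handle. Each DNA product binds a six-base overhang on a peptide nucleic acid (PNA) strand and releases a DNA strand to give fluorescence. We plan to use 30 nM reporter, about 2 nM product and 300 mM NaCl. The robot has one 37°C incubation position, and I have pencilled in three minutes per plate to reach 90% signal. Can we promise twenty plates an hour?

No, three minutes assumes all-DNA speed, near 10⁶ M⁻¹s⁻¹. Displacement from PNA is far slower and keeps accelerating beyond six overhang bases, so first extend yours to ten. Even then, k only approaches 10⁵ M⁻¹s⁻¹.

Incubation to 90% takes 2.3/(kR), with R the reporter concentration. Your 30 nM gives 13 minutes at best, or 43 minutes using a safer 3 × 10⁴ M⁻¹s⁻¹. Budget for one to four plates hourly. Reading sooner would make good batches look deficient. Rates depend on sequence, so record pure product to completion before promising a figure.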